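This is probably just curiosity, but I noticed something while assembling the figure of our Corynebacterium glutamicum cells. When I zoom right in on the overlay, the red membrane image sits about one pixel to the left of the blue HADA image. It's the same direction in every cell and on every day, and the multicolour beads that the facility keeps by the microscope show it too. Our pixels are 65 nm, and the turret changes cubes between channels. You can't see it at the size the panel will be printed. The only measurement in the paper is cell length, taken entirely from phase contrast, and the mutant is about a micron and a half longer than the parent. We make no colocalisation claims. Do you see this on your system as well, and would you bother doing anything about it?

I wouldn't bother. A consistent 65 nm offset is normal when switching cubes, usually because of tiny differences in filter alignment, and seeing it on the beads confirms that it comes from the optics. It can't affect lengths measured entirely in phase contrast, so your figure and result are fine as they stand.

If you later need colocalisation or distances between labels, image the beads with the same objective and cubes, measure the offset, and apply that correction to the whole channel using Translate in Fiji.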